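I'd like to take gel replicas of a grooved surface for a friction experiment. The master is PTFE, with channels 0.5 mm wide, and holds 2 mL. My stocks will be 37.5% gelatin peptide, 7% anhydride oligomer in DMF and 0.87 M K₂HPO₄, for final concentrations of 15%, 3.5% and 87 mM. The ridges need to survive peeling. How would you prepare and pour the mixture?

People tend to worry about DMF attacking the master, but PTFE resists it. The delicate part is bringing a concentrated salt into a rich polymer solution that you also intend to solidify. Until the salt has spread, some regions can be too salty to hold the polymer in solution. Start joining the chains during that interval and a passing flaw becomes part of the casting.

In your mixture, phosphate produces a white precipitate where it touches the peptide, and local salting out is probably the reason. If the oligomer is there too, it begins cross-linking around that material and gives a weaker, uneven gel. Thin ridges might then deform or tear on peeling, persuading you that the grooves are too fine for this material.

The precipitate does redissolve, and you should let it do so before starting the reaction. For one replica, put 800 µL of peptide in a tube and add 200 µL of phosphate. Expect it to turn cloudy. Mix thoroughly for at least 30 s, and carry on for as long as it takes to become fully clear. Don't respond to the cloud by using less phosphate, which is needed to keep the amines unprotonated, or by moving it to the end, which risks cross-linking with solid still present. With the master ready beside you, add 1 mL of oligomer to the clear liquid, vortex for 5 s and pour immediately.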